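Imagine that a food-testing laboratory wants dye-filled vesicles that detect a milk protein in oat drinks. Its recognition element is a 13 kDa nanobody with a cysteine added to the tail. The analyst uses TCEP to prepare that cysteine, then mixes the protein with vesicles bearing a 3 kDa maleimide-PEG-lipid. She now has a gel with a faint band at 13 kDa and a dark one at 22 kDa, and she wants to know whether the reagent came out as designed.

The usual approach is to reduce generously, offer plenty of maleimide, and watch the free protein disappear. Its flaw is that a protein leaves the starting band however many times it reacts.

So let us ask how far it moved. Twenty-two minus thirteen is nine, and nine divided by three suggests three lipids. Where would two additional thiols come from? They can come from the disulfide we assumed was safe inside the protein. A 200-fold excess of TCEP can reach it within 15 minutes at room temperature, and a membrane with 8 mol% maleimide can then catch all three cysteines. The nanobody may no longer be folded or facing outward.

Our analyst should shorten that reduction to 5 minutes, or keep it on ice for 15, and desalt without delay. She should also use 4 mol% maleimide-lipid, making up the difference with methoxy-PEG-lipid. Beside her original sample, she should look for the heavy band to give way to one at 16 kDa while free protein stays scarce.

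The evidence for these settings is narrow, so she needs that comparison, along with a binding test, for her own nanobody.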